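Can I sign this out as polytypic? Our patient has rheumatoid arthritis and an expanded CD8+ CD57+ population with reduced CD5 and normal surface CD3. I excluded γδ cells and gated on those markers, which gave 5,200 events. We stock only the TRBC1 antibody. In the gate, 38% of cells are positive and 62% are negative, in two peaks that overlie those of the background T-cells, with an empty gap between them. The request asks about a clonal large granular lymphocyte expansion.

Yes, you can use the percentages as they stand.

TRBC1 on its own becomes unreliable when a subset sits at dim intensity, between negative and positive. That pattern is a frequent staining artefact, even in benign samples, and it cannot safely be assigned to either side. It has to be reported as indeterminate pending dual TRBC1/TRBC2 staining or an independent clonality assay. Your gap is empty and both peaks match the background, so that problem is absent.

Here is the routine sequence.

1. Confirm that γδ cells are out, because they would inflate the negative fraction. You have done this.
2. Define the population without using TRBC1, so that the result is not built into the gate. Your CD8, CD57 and CD5 gate does that.
3. Check that you have at least 200 events. Your 5,200 are ample.
4. Look at surface CD3, since low receptor expression can make cells appear TRBC1-negative and would call for cytoplasmic staining. Yours is normal.
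5. Make sure that background T-cells give two distinct peaks, as yours do, and put the boundary in the gap.
6. Compare the positive fraction with your locally verified limits. Conventionally, above 85% or below 15% suggests restriction. Your 38% is comfortably inside that range and typical of normal CD8+ cells, of which a little over a third use TRBC1.

You could write: "The expanded CD8+ CD57+ αβ T-cell population shows polytypic TRBC1 expression (38% positive), with no evidence of restriction by flow cytometry."

As always, that statement covers the population you gated, says nothing about γδ cells, and should be read alongside the blood count and film. Nothing in this staining pattern requires you to order another antibody or hold the report.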